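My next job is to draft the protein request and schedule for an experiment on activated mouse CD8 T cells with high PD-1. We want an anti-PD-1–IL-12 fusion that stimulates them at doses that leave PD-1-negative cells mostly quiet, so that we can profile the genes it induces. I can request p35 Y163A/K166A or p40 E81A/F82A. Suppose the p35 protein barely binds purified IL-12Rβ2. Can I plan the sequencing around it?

The sequencing depends on the antibody restoring activity, and poor binding to one purified chain doesn't promise that. This p35 mutant still binds whole cells and gains essentially nothing from anti-PD-1 on PD-1-positive reporters, though that failure is established only there. The p40 mutant binds cells badly, gains strongly on those reporters, and is also rescued on activated primary CD8 T cells.

So I'll request p40 E81A/F82A on both anti-PD-1 and a matched irrelevant antibody. I'll schedule a side-by-side titration on our T cells, up to signaling doses, then collect RNA where the curves separate.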